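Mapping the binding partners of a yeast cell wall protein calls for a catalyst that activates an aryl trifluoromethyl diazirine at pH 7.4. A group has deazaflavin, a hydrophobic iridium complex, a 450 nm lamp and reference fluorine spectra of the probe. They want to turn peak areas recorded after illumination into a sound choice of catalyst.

A peak's area is proportional to concentration. With a fixed amount of standard, the diazirine-to-standard ratio R therefore tracks surviving probe. If an unlit control gives R₀, then percentage conversion is 100 × (1 − R/R₀).

That conversion accumulates only while catalyst remains. Excited deazaflavin oxidises DMSO to dimethyl sulfone, shortening its own working life. It follows that putting everything in 50% DMSO for the sake of iridium's solubility will undersell deazaflavin. Keeping its DMSO low is the central requirement.

1. Combine 980 µL of phosphate-buffered saline (PBS, pH 7.4) with 10 µL of 10 mM diazirine, followed by 10 µL of 1 mM deazaflavin, both DMSO stocks. The result is 100 µM probe, 10 µM catalyst and 2% DMSO.
2. Prepare iridium at matching concentrations in 1:1 DMSO/water, and make dark controls. Ideally, also swap the solvents, weighting PBS most. A water-soluble iridium analogue allows direct comparison in PBS.
3. Because oxygen competes for the catalyst's triplet state, seal the vials and sparge with argon for 10 minutes.
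4. Because finished reactions look alike, illuminate at 450 nm for 1, 2, 5 and 15 minutes.
5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F spectra. Divide the diazirine integral near −64.2 ppm by the standard's near −61.4 ppm, then calculate conversion. The alcohol product appears near −76.6 ppm.
6. Because a premature plateau may mean lost catalyst, compare absorption spectra before and after illumination, and seek dimethyl sulfone near 3.1 ppm by ¹H NMR.
7. Because probe consumption does not guarantee attachment, confirm by labelling protein in aerated buffer. Before any intracellular use, check toxicity and tolerance of 10 mM glutathione.

This reasoning predicts the direction of the bias. Its magnitude is thinly documented and no DMSO cutoff is known, so let the solvent swap size it for your system.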